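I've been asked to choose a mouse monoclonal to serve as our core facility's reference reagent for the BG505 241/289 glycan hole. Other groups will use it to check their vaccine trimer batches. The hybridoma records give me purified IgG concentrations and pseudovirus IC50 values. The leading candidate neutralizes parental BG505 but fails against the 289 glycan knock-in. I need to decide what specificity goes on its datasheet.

A C3/V4 antibody could leave that same record. I need individual S241N, P291S and T465N curves alongside C3/V4 mutants, flagging 100 × parent IC50 / mutant IC50 below 50%.

My reagent should lose activity on S241N and tolerate most C3/V4 changes. Sensitivity at 357–360 or 396 would instead implicate either C3 site. Added glycan 339/392 dependence would favor C3/V4, while T465N sensitivity with both other knock-ins tolerated would tentatively favor C3/465. I'll image the Fab footprint regardless, since S241N blocks some fusion-peptide antibodies and some mouse C3-region antibodies barely need those glycans.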